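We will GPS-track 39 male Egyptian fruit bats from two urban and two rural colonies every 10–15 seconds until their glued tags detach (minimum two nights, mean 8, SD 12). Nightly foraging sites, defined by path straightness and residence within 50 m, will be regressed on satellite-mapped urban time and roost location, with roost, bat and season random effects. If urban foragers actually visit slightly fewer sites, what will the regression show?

The tag does more than record positions, since its weight and glue can irritate a bat, prompt grooming and shorten its flights. That could shift site counts, especially on the first night. To reverse your slope, though, it would have to suppress visits more in rural bats than in urban ones. With the same attachment on males throughout, a small shared effect is much likelier.

The glue also decides how long each bat is followed, and your durations are very skewed. That would matter for cumulative sites, but your response is sites per night. Extra nights improve a bat's estimate without inflating it, and the bat random effect accounts for the repetition. Just exclude nights cut short by detachment.

Buildings can reflect GPS signals, which might split one urban site into two. That would require sustained displacements approaching 50 m, whereas typical errors are roughly 5–15 m. At your fix rate, isolated jumps are easy to recognise, and jitter around a feeding bat still looks like tortuous residence, quite unlike straight commuting flight. I would expect few false sites.

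The regression should therefore show a small negative coefficient for urban time, reflecting the true reduction in nightly sites. Its confidence interval may well include zero, because the effect is slight and urban time overlaps with roost location. The roost-location coefficient will be particularly imprecise with only four colonies, but nothing here gives good reason to expect a spurious positive relationship.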